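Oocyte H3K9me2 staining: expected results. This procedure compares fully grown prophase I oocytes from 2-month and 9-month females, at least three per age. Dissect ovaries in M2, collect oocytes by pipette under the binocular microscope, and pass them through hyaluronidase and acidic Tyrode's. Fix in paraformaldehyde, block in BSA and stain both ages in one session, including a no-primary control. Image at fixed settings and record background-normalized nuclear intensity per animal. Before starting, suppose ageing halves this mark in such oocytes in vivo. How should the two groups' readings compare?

H3K9me2 is a covalent histone mark that turns over slowly in arrested oocytes, and at fixed, unsaturated settings its staining roughly tracks its abundance. Could picking or washing create an age difference? Picking selects fully grown oocytes, which are the intended population at both ages. Hyaluronidase and acidic Tyrode's act briefly on the cumulus and zona, and both groups receive them, so they are very unlikely to shift a nuclear mark appreciably in just one.

The 9-month oocytes should therefore show roughly half the background-normalized nuclear intensity of the 2-month oocytes, with some scatter between animals. The no-primary control should show negligible nuclear signal.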